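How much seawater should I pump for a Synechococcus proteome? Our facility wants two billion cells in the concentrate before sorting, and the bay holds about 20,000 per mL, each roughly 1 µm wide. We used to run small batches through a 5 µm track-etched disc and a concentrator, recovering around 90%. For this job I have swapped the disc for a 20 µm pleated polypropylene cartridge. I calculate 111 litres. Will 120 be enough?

Probably not, because your 90% belongs to the disc. Fibrous cartridges trap tiny cells within their thickness, and at 20 µm even a pleated one can cost you a third to a half. Try 35 µm pleated polypropylene, which can recover about as much as your disc. That rating rests on limited evidence, so pump counted culture through the whole rig with each prefilter, in replicate. Divide total cells recovered by total cells supplied, and go coarser if the cartridge clearly trails the disc. Confirm with bay water at full volume, then pump at least 100 litres divided by your measured recovery fraction.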